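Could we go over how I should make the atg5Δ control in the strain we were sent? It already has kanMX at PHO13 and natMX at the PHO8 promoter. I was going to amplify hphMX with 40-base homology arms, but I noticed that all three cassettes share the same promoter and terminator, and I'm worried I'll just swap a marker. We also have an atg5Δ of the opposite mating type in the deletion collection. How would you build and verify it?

I'd transform directly, with longer arms. Marker swapping is a real risk with 40 bases, but easy to screen out.

1. Switch the collection strain's atg5Δ::kanMX to hphMX using that shared homology, and confirm G418 sensitivity.
2. Amplify the new allele with 300 to 500 bases of ATG5 flank on each side.
3. Transform about 1 µg, recover for three hours in YPD, and plate on 300 µg/ml hygromycin.
4. Replica plate onto G418 and nourseothricin, keeping triple-resistant colonies, since swaps lose a resistance.
5. Confirm both junctions and ORF loss by PCR. Keep two clones and check that starvation no longer raises Pho8Δ60 activity.

If you already have the short primers, try them with the same screen. I'd cross only if the backgrounds match, as two kanMX loci mean genotyping spores by PCR.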